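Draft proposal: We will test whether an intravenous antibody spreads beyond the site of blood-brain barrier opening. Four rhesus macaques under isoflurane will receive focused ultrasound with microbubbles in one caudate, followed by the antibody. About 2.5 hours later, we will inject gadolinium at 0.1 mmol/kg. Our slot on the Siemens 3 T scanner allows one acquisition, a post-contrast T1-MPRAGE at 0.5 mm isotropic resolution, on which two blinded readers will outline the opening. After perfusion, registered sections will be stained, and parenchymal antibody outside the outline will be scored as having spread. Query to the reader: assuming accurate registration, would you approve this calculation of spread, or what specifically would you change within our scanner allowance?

We would be treating tissue without visible enhancement as tissue whose barrier stayed shut. Any opening the scan misses then turns directly delivered antibody into apparent spread, so we need to ask how the outline could come out too small.

Resealing during the 2.5 hours is one route. However, openings generally admit small molecules for hours, and close to antibodies well before they close to gadolinium chelates, so the delay seems tolerable. Gadolinium also diffuses faster, which would enlarge the outline and make us conservative. Perfusion and parenchymal scoring largely deal with antibody left in vessels.

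It is tempting to conclude that the smaller tracer must therefore mark everywhere the antibody entered. But entering tissue and visibly brightening it are different things. At the weakly opened margin, a standard dose supplies little gadolinium, whereas antibody has had hours to accumulate and is detected by sensitive staining. MPRAGE has strong native gray-white contrast and can show faint enhancement poorly. Our voxels hold only 0.125 cubic millimeters, making noise substantial, and we have no baseline to subtract where caudate meets internal capsule. Both blinded readers could agree perfectly on the bright core and miss the same rim.

That matters because antibody diffusion over a few hours should cover well under a millimeter, with perivascular transport carrying some farther. A missed rim of one or two voxels could account for much of our result. A T1-weighted fast spin-echo sequence generally shows weak enhancement better, suppresses flowing blood, and fits a single acquisition, although results on its advantage for outlining openings differ between laboratories. Slightly larger voxels would sacrifice some edge precision for considerably more signal.

We should not approve this as drafted, because it risks counting faintly opened tissue as spread. Let's replace the MPRAGE with one post-contrast 3D T1-SPACE at about 0.8 mm isotropic, and report the outcome as antibody beyond detectable enhancement. We can be moderately confident this captures more of the opening, though it cannot by itself prove that antibody moved.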